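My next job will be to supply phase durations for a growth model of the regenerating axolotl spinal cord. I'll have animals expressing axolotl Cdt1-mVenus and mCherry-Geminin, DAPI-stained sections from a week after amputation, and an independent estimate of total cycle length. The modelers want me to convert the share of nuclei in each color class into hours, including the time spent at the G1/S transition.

I could end up crediting G2/M hours to G1/S, because in culture this reporter is double-positive at both stages, and through mitosis. Other labs' results are mixed, so I'll examine my own sections for double-positive early mitoses, or double-positives with twice the DNA of mVenus-only nuclei. If mitoses are mCherry-only and double-positive DNA is near G1, I'll score conventionally. If either sign appears, I'll give a 24-hour EdU pulse to span G2 plus M, checking that mitoses are labeled. I'll list labeled double-positives as probable G2/M and convert only the unlabeled ones into G1/S hours.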